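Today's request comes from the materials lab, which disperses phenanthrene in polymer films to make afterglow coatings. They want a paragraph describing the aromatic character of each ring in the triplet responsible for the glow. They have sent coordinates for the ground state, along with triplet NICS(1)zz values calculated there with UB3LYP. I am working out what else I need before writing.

Triplet NICS values depend strongly on the wavefunction behind them. For small acenes, UB3LYP overshoots full π-space CASSCF by around 10–30 ppm despite negligible spin contamination, enough to give nonaromatic rings an antiaromatic label. Phenanthrene is angular, so I must check whether that carries over. My plan is a triplet CASSCF(14,14)-GIAO calculation on their coordinates. The cheaper fallback is UHF-GIAO with their geometry and basis, since its error tends to oppose UB3LYP's. I would then accept shared assignments and describe any ring with small values of opposite sign as probably nonaromatic, quoting both.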